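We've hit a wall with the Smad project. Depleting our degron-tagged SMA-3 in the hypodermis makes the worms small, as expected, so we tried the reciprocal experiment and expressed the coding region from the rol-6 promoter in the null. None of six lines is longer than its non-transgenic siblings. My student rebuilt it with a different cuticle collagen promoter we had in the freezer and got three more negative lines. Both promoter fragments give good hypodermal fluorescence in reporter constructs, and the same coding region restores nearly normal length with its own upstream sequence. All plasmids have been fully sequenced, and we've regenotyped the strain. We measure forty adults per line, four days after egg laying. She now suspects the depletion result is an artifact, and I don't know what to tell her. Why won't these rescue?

I suspect both promoters share a flaw. Cuticle collagen promoters can work in the hypodermis yet fail to rescue sma-3 alone, though this varies between labs and the cause is unsettled. Several collagen genes, including rol-6, are regulated by this Smad pathway, so your drivers may be weak in the null. Many also pulse with the molts and shut off in adults, missing growth that your measurement includes. Stable GFP in wild type would hide both problems.

Cross the reporters into the null and compare brightness with wild type, then measure your existing lines at L4. Dim reporters suggest Smad dependence, while rescue that later fades suggests timing.

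Either way, test a non-collagen hypodermal promoter, elt-3 first or else vha-7. Rescue may be partial. Tag SMA-3 to confirm expression, checking that the fusion still rescues under its own promoter. If the new driver fails, titrate the dose, then add pharyngeal or intestinal expression. Also compare pharyngeal drivers (myo-2 plus marg-1) with and without your rol-6 construct, which may add substantial length in combination.

Tell her the depletion probably stands, provided the auxin-treated TIR1-only controls are normal. SMA-3 can be needed in the hypodermis even if expressing it there alone doesn't rescue.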